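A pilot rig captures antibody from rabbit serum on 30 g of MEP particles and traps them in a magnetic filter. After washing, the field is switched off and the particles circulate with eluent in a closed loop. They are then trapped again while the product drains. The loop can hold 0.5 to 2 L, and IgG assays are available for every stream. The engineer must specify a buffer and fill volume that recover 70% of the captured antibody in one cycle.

Although liquid flows through this rig, a closed loop behaves as one batch. Nothing carries antibody away during elution, so the dilute acetate used for columns may perform poorly.

First, describe the drained liquid. If its volume is V and its antibody concentration is y, it contains Vy.

Second, approximate the antibody remaining per unit particle mass as Ky. A particle mass M then holds MKy.

Third, divide the free antibody by the total. This gives f = Vy/(Vy + MKy) = 1/(1 + Kc), with c = M/V.

Fourth, solve for the fill volume, which is V = MKf/(1 − f).

Fifth, choose the buffer, because it sets K and dominates the answer. For 0.5 M acetate at pH 4, a starting value is 0.017 L/g. Thus V = 30 × 0.017 × 0.7/0.3, or about 1.2 L. For 50 mM acetate, K can be over ten times larger, demanding far more liquid than the loop holds. Acidifying that weak buffer further is unlikely to close the gap.

Sixth, allow a margin. Specify 1.5 L of 0.42 M acetic acid with 0.08 M sodium acetate, adjusted to pH 4, and circulate for ten minutes. The model predicts roughly three quarters released, whereas the minimum fill would leave half behind. Particles that stay clumped in the filter may lower recovery, so ensure full dispersal and provide for a second cycle.

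Finally, calibrate before committing a batch, since the model is thinly supported and findings differ among laboratories. Elute samples at the rig's loading and particle concentration with 0.05–1 M acetate. Obtain f by dividing eluted IgG by feed minus unbound minus wash IgG, then calculate K = (1 − f)/(fc). Select the lowest strength that reaches the target within the loop's capacity, and follow albumin by SDS-PAGE, because purity falls as acetate rises.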